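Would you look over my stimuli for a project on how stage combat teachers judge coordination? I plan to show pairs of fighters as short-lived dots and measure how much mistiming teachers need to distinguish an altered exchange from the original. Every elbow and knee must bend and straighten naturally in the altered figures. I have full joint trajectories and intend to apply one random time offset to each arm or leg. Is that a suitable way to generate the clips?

Yes, it is. The scheme causes trouble when someone needs an inversion cost from displays like yours. Shifting intact limbs gives about the same threshold upright and upside down, whereas giving the joints within a limb different offsets produces thresholds that roughly double with inversion.

Your requirement is natural elbow and knee movement. A common offset keeps shoulder, elbow and wrist in their recorded relationship, and does the same for hip, knee and ankle. Separate offsets within a limb would distort exactly the movements you must preserve.

Draw a random offset for each displayed limb and apply it to all of that limb's joints, leaving the trajectories where they are in space. Keep the original unscrambled, and present both alternatives with the same duration, dot count and dot lifetime. Vary the spread of the offsets to find where each teacher scores 75 percent correct. That threshold measures sensitivity to timing between limbs, which suits your question. Generate the clips with one offset per limb, as planned.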